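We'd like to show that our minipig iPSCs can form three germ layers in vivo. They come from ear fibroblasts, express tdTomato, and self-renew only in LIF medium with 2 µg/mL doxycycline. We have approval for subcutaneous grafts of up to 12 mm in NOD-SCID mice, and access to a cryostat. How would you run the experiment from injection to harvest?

The awkward part is that one switch controls two things. The signal you'd turn off to encourage differentiation also drives the growth that gives you a specimen. In such systems, time allowed for maturation can be time in which the sample wastes away.

Your switch is doxycycline. Even large porcine grafts can start shrinking within days of its removal, probably because they remain reliant on the induced factors. A brief induction and a long wait could therefore make a capable line look like a failure.

Grow the tumors fully on the drug and keep the withdrawal short. Leave the cells in doxycycline until collection, inject 1.5 million per mouse, and provide 2 mg/mL in the drinking water from that day. Use at least six mice, since perhaps half will form tumors, and follow an untreated group for equally long.

Change to plain water when a tumor approaches 10 mm. Allow about seven weeks, but trust your calipers, as the timing is poorly established across lines. Measure every day thereafter and harvest on the seventh, or sooner if the diameter halves or falls to 5 mm. A week can suffice to detect all three lineages, though morphology alone may miss some, so stain for βIII-tubulin, smooth muscle actin and SOX17, and require each to overlap with tdTomato.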